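Few fluorescent spots in a nucleus need not mean few DNA breaks. When broken ends are labelled with dye-bearing nucleotides, unlabelled nucleotides in the mixture are probably incorporated in preference, so some ends are extended but remain invisible.

Nor does a pale fungus prove that a distant bacterium sends it no pigment-inducing signal. Sparse growth colours where thick growth barely does, possibly because each cell gets more inducer. In both cases, a standard recipe seems to multiply the takers of something limited.

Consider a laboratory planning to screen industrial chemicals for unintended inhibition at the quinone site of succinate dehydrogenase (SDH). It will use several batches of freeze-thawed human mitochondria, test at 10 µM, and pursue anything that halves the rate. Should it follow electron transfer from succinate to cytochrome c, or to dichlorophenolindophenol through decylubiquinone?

Quinone sites correspond to the DNA ends or the inducer, and decylubiquinone is the extra taker. It lowers the share held by a competing chemical, so a true inhibitor could miss the cutoff and be cleared.

The laboratory should choose cytochrome c and add no quinone, relying on what the membranes contain. Each batch is adjusted to the same uninhibited SDH activity and preincubated with 10 mM succinate, cyanide and rotenone, then the chemical. Reduction of 40–50 µM cytochrome c is followed at 550 nm. Since complex III inhibitors will also score, every hit is titrated separately with succinate and with 20 mM glycerol-3-phosphate, which bypasses SDH. Those much more potent with succinate are assigned to SDH.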